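How much does a mutant lose besides what its designer meant to remove?

In the fly guidance receptor Robo3, a domain swap intended to prevent cleavage fails to do so in cultured cells. It does, however, abolish binding to a partner that raises the receptor's surface level. Weak signalling could then be wrongly blamed on a lack of cleavage.

In Legionella bacteria, deleting the adaptor IcmS should reveal which proteins need its help for export. As growth stops, though, the mutant also destroys a core piece of the export machine, and even proteins that never use the adaptor are held back.

Both changes withdraw support from something assumed to be untouched.

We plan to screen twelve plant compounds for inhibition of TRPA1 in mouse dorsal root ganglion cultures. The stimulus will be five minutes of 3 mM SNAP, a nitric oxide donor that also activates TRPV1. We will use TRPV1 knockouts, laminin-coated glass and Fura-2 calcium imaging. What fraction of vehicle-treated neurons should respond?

The forecast depends on one component working normally after another has gone. If it needs the missing one, simple subtraction promises too much. TRPV1 is the counterpart of IcmS, and TRPA1 of the export machine or Robo3's surface supply, although the link between the channels is only suspected. Expecting the wildtype rate of slow responses, about a quarter, could leave us with a screen that has nothing to inhibit.

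The size of the loss cannot be deduced by analogy. With SNAP, TRPV1 deletion can reduce slow TRPA1 responders to about 1%, which is background, even while mustard oil still works. This rests on limited evidence, and other laboratories' agonists, such as lidocaine, remain effective. Pilot wildtype and knockout cultures, measuring amplitudes and counts. Include wildtype cells given the TRPV1 blocker BCTC at 1 µM three minutes before SNAP. These should retain most slow responses, and if they do, screen in them.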